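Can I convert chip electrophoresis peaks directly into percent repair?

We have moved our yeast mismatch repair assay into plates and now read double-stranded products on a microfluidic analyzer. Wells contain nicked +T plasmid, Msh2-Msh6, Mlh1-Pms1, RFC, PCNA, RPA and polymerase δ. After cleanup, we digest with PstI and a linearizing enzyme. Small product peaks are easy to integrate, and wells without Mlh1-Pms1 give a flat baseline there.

Not yet, because unrepaired DNA can give identical peaks. PstI nicks the strand lacking the extra T, and a nearby Mlh1-Pms1 nick opposite completes the break. Your baseline wells lack that second nick.

Add wells missing only polymerase, with Msh2-Msh6 and everything else retained. Using DNA mass, calculate 100 × fragments / (fragments + full-length linear DNA), subtract their value to estimate repair, and report both.

Avoid subtracting wells without Msh2-Msh6, where polymerase δ strand displacement can increase. Instead, check that the corrected signal disappears with mispair-binding-defective Msh2-Msh6(F337A).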